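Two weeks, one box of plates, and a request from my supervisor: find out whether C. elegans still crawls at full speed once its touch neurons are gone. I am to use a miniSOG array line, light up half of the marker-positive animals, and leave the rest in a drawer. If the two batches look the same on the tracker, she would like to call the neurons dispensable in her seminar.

Worms carrying miniSOG in touch neurons can crawl poorly even in the dark. My drawer batch could therefore match the lit batch simply because both are impaired. This rests on one strain, and results differ by lab, so I need our own baseline.

I'll start by tracking dark carriers beside their transgene-free siblings and wild type, all undisturbed hermaphrodites on food. Carriers that keep up with both can go under the lamp. If they lag behind either, I'll ask her to hold the claim while I try another line or acute silencing.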